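When does a weak result mean that I have overdone it? I have been reading about tagging ketones in natural organic matter by converting them to amines. A middling reagent dose tags the most, while a large excess looks much like an underdose. Nobody knows why.

Likewise, some environmental bacteria yield plenty of mutants after a little ultraviolet light and hardly any after a lot, probably because mutants must survive to be counted. In both cases, too much passes for too little, and invites exactly the wrong correction.

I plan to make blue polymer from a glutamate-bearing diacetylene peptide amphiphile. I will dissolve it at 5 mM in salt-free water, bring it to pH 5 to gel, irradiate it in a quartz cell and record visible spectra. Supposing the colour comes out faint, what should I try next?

My instinct would be more acid, but I would be turning up a treatment without knowing which side of its peak I was on. Acid is my reagent dose, and polymer is my tagged product or mutant count. The resemblance is only in the shape of the response. If I am already past the top, I could discard a good peptide as unreactive.

Removing charge to strengthen assembly can reduce diacetylene polymerization, apparently because the monomers need a particular orientation that gelation doesn't guarantee. One glutamate-bearing amphiphile reacts best as a runny liquid at pH 7, though mine may differ. So I will try pH 7 next, with pH 5 and 9 alongside, and take spectra from 30 seconds to an hour. I will refine around whichever gives the greatest absorbance integrated from 400 to 700 nm, gel or no gel.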